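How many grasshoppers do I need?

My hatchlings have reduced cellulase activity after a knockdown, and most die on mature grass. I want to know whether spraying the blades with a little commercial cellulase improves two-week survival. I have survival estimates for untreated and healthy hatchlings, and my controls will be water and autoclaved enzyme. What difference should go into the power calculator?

Best answer: Most people enter the full untreated-to-healthy gap, assuming dead enzyme equals water. That can leave you badly underpowered. Your hatchlings may extract so little protein from grass that a dusting of denatured enzyme keeps some alive.

Enter half that gap, expecting autoclaved enzyme to land in between. You'll need roughly quadruple the animals per treatment. Also spray a fourth group's grass with albumin, weight for weight. Its lead over water reveals plain nutrition, while active enzyme's lead over autoclaved reveals catalysis. The evidence comes from beetles, so try a small batch first.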